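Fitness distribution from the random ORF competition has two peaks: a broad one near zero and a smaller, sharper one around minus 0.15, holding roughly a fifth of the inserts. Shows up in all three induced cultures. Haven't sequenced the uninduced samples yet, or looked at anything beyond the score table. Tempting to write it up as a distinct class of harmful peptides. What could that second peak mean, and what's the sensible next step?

I would hold off on calling it a class of harmful peptides. A sharp peak suggests one shared cause, whereas diverse toxic peptides should have varied costs. I would consider these explanations, in order:

1. The peak is one clone counted many times. Mutation or library construction can create near-identical inserts that share a fitness, pass read filters and recur in every culture. Cluster by edit distance, at a cutoff where membership is stable, and replot using each family's most precisely measured member. If the peak collapses, count families in all further analyses.
2. The inserts share a construct feature. For example, those lacking a stop codon, or shifted in frame, may all translate into the same costly vector tail. Translate the actual reads through the vector and compare length, frame and stop position between peaks.
3. The peak is a scoring floor. Inserts that fall to zero reads can get similar scores from the pseudocount. Plot fitness against starting count and mark those with zero final reads. If they form the peak, refit using earlier time points or a count model.
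4. The inserts share a backbone or host defect, perhaps from one cloning batch. This would probably persist without induction, and recloning would remove it.
5. There is a real shared mechanism, such as hydrophobic peptides stressing the membrane. Check hydrophobicity and predicted transmembrane segments.

Look at the sequences and raw counts first, since that takes an afternoon, then sequence the uninduced samples. If the peak survives those checks and depends on induction, reclone about five unrelated inserts from each peak and compete them alongside versions with the start codon disabled. A cost that disappears without translation would support your interpretation.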